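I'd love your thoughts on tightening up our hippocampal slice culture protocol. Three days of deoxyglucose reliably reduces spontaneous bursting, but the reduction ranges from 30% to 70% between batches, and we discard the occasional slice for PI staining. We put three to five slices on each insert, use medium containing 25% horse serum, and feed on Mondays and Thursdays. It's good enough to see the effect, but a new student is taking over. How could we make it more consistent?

I'd start by fixing the timing of treatment relative to feeding. 2DG competes with glucose, and glucose falls between feeds according to how much tissue is on the insert, so your effective dose probably varies. The protocol is basically sound, and the occasional PI-positive slice is normal.

1. Always start with fresh medium on the same weekday. Dosing on Monday and recording on Thursday before feeding fits your schedule. Give controls the same change with equimolar mannitol.

2. Put the same number of slices on every insert, say four, over 1 ml of medium in a six-well plate. Keep thickness (usually 350 to 400 µm), hippocampal level and pup age constant.

3. Reserve one lot of horse serum and freeze it in aliquots. At 25%, lot differences can affect both excitability and fuel supply. Measure glucose in each batch of complete medium, and in spent medium for the first few runs.

4. Treat within a two or three day window of culture age, because bursting changes as slices mature.

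5. Standardise the recording, including temperature, potassium, flow rate and burst threshold. Fix the time out of 2DG too, for example 20 minutes of equilibration, since washout may change the effect.

6. Split each animal's slices between treated and control inserts, and express the effect against those controls. Slices sharing an insert aren't independent, so average them and use animals or preps as your n.

7. Write down the PI and slice quality cutoffs, apply them blind, and log exclusions by group. More losses with 2DG would suggest that toxicity contributes.

Before changing much, plot your old effect sizes against serum lot, culture age, slice number and control burst rate, which may reveal the main culprit. If serum stands out, consider serum-free Neurobasal-A with B27 after the first week, though you'd need to recheck the dose.

Have the student run two batches alongside you, sharing the same animals, and give them photographs of acceptable and rejected slices.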